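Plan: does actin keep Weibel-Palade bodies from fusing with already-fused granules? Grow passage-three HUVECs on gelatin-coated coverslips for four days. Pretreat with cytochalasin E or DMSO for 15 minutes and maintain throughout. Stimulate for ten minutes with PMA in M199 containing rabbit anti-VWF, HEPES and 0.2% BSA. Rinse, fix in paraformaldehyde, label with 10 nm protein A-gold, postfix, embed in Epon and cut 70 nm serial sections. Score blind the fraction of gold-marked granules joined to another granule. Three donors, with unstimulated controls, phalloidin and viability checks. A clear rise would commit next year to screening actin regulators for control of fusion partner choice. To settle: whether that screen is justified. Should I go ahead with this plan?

The gold is meant to mark granules that opened to the medium, so I want to know whether marking them changes their fate. Rabbit anti-VWF is present throughout secretion. It is bivalent, presumably polyclonal, and meets a huge, repetitive multimer just as the fusion pore opens. It could crosslink VWF into a plug, slowing discharge and holding open a granule that would otherwise collapse. That creates a lasting target for a second granule, which is the very event being scored.

Would the DMSO arm cancel this? I doubt it. Actomyosin helps squeeze VWF out of fused granules after PMA, so control cells may expel their cargo before much crosslinking occurs, while cytochalasin leaves it exposed in place. The antibody could therefore exaggerate the drug effect. Unstimulated, phalloidin and viability controls would all look fine.

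Even without antibody, slower emptying could increase the joined fraction. Fused granules would remain available longer, and joined structures would survive until fixation more often. Neither requires actin to influence partner choice, and a snapshot at ten minutes cannot separate these explanations.

Other steps worry me less. Protein A binds rabbit IgG well and is added after fixation, so it cannot drive fusion. Its limited access through narrow pores matters less when serial sections can establish membrane continuity. DMSO, BSA and gelatin are matched, and viability checks cover gross toxicity.

I would not let the plan as written decide the screen, because I see a substantial risk of a convincing but misleading rise. I would make two changes. First, stimulate without antibody and label after fixation, identifying fused granules by continuity with the surface as well as gold. Second, add antibody-free live imaging with a granule membrane marker to count secondary fusions per minute of fused-granule lifetime. If cytochalasin raises that rate, the screen is reasonably justified. If only lifetime rises, it would probably find regulators of emptying.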